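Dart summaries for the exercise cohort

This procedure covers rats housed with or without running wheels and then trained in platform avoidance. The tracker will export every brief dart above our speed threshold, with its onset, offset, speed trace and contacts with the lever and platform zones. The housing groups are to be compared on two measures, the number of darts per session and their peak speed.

1. Check the outcomes. Comparing where rats go requires labels with and without 1 s added on each side, because that addition can hide or reveal group differences in zones. Counts and peak speeds do not depend on origins or destinations, so no relabelling is needed.
2. Keep the exported onsets and offsets, since they delimit the fast movement being measured.
3. Count each session's darts and take each dart's maximum speed to obtain the two outcomes.
4. Summarise by rat, because one animal's darts are not independent, and compare the housing groups.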